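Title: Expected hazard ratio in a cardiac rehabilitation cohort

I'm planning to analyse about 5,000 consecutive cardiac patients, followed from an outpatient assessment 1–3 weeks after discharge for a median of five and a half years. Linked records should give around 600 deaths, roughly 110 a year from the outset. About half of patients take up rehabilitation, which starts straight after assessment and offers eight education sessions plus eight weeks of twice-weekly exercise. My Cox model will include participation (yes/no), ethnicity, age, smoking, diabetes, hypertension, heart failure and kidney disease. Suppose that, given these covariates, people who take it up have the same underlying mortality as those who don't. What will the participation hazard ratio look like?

Participation is coded as a fixed yes/no variable although it happens after follow-up begins, which raises the possibility of immortal time bias. Someone who dies before managing to attend is counted as a non-participant, and that flatters rehabilitation.

The size of the bias depends on how many deaths fall in that window. Here the programme starts straight after assessment, so if participation means taking it up, the window is days and contains very few deaths. Even if you required the whole eight weeks, 110 deaths a year gives only about 17 in that period, out of 600. Roughly half of those would have been non-participants anyway, so at most eight or nine deaths move to the wrong group. Instead of about 300 against 300, you would have about 291 against 309, a ratio of roughly 0.94. That is the extreme case, and the real shift should be considerably smaller. A substantial bias would need a long wait for rehabilitation or a heavy concentration of early deaths, and you have neither.

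For comparison, 600 deaths split between equal groups give a standard error for the log hazard ratio of about 0.08, which exceeds even that extreme shift.

Under your assumption of equal underlying mortality, and with no effect of the programme itself, expect a hazard ratio close to 1.0, with a 95% interval of roughly 0.85 to 1.17 and most likely no significant association.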